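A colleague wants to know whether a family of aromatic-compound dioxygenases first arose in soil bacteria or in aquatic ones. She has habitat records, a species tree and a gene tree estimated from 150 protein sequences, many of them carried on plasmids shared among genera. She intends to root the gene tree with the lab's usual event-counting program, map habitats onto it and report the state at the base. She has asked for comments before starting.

Most people would begin with default reconciliation costs, then perhaps make transfer cheaper to allow for the plasmids. Both choices sacrifice root accuracy in simulated prokaryotic families, where expensive transfer does better even when transfer abounds. Any reconciliation rooting she does should use loss/duplication/transfer costs of 1/2/5 instead of 1/2/3.

The larger concern is that this family appears heavily transferred. Such transfer pushes reconciliation roots toward the tips, and the higher cost only slightly lessens the skew in real transfer-rich bacterial families. A few sequences wrongly placed at the base could then dominate her inferred ancestral habitat.

She should root by minimal ancestor deviation (MAD), supplying the gene tree with its branch lengths and taking the position that departs least from a molecular clock. Even moderate transfer would favor this choice, because her tree was reconstructed from sequences. MAD does suffer when lineages evolve at very unequal rates, which her report should mention. I recommend approving the habitat analysis with the MAD root as its starting point.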